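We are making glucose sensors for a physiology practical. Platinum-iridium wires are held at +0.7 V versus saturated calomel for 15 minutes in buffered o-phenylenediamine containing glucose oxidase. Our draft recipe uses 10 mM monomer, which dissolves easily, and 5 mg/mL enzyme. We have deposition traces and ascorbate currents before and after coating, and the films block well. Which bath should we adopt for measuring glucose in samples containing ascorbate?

The choice follows from where each current originates.

First, entrapped enzyme turns over glucose and releases hydrogen peroxide, which the wire oxidizes. The current density is approximately

J = Jmax/(1 + KM/[glucose]).

Jmax reflects active enzyme and peroxide detection, while a high KM suggests hindered access. At low glucose, sensitivity is Jmax/KM.

Second, ascorbate reacts directly at the metal. Its current density is P × Jbare, where permeability P is coated current divided by bare current at 1 mM.

Third, dividing the two signals at 1 mM each gives the interference:

R = P × Jbare × (1 + KM/1 mM)/Jmax.

Your measurements supply only P and Jbare. Because the film seals itself even in dilute monomer, P can be excellent while Jmax collapses. At 10 mM, sensitivity can be roughly fifty times lower than at 300 mM, making R correspondingly worse. A high enzyme-to-monomer ratio offers no protection. Precipitating polymer may carry more enzyme down from concentrated baths, although that is unproven.

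The procedure follows from this.

1. Start at 300 mM monomer. Save on enzyme instead, since 1 mg/mL should serve about as well as 5 mg/mL.
2. Try distilled water without electrolyte, which seals more slowly but can lower interference.
3. Calibrate several electrodes per recipe toward glucose saturation, and fit Jmax and KM.
4. Divide each glucose slope by that electrode's peroxide slope to cancel differences in detection. Expect about 2% for a good sensor.
5. Measure P, expecting 0.1–0.3%. Test lower ascorbate concentrations too, because rankings can reverse.
6. Choose the lowest R, ideally at your samples' concentrations. The decay of the deposition current does not predict blocking.

Results differ among laboratories, and no minimum adequate monomer concentration is established. Check the trend yourself by diluting in steps alongside 300 mM controls.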